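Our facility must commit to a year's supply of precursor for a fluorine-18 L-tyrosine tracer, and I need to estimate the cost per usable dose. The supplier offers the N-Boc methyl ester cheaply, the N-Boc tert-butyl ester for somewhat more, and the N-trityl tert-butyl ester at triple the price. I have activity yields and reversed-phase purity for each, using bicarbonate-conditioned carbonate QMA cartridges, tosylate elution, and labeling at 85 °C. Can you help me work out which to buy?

Base the budget on the N-trityl tert-butyl ester, and confirm its product's enantiomeric purity before signing. Your current yields count L and D together, and a batch that fails the chiral specification supplies no usable doses.

During heating, base removes the alpha proton and scrambles configuration. Expect nearly racemic material from the cheap precursor, a moderate loss from the Boc tert-butyl ester, and almost none from the trityl compound, even with hydroxide. Elution is unlikely to rescue the bargain, because tosylate flushes basic anions off the resin and offers little advantage over hydroxide. Your bicarbonate step increases that basicity, so replace it with a 2 mL water rinse.

This ranking has thin support and may shift with ring substitution. Using a chiral column shown to separate the racemate, analyze each precursor and its product, and obtain ee = 100 × (S − R)/(S + R) from the areas. Exclude any route that misses your release limit. For those remaining, divide the full cost of a run by the number of doses it delivers.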